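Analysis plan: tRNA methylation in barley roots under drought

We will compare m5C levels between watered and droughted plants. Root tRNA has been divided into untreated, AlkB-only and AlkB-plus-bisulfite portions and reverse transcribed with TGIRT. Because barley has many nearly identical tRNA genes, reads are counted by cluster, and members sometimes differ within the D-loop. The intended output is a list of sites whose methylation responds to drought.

Positions where expressed members mix C and T will be screened before comparison. Modified uridines, probably acp3U at 20, 20a or 20b, withstand AlkB and can read as C, so a shift in gene expression could mimic altered methylation.

For each condition, AlkB-only reads assigned by differences elsewhere will give the C-encoding share, f, and the rate at which U-encoding transcripts read as C, e. We will model retention as f·m + (1−f)·e, where m is the conversion-resistant fraction of C-encoding transcripts. Only sites clearly exceeding (1−f)·e will advance. Retention will be divided by f only where e is negligible.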